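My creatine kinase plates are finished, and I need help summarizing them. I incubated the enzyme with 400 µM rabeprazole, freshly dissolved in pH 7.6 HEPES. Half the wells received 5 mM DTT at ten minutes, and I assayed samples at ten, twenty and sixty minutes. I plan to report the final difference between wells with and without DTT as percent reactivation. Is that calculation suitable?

That subtraction could count prevented loss as reactivation. Unacidified drugs of this family can modify cysteine in a way DTT cannot undo, probably by forming a thioether at benzimidazole C2. DTT still quenches free drug, so the groups diverge without any recovery.

Instead, normalize to drug-free controls and subtract each DTT well's ten-minute activity from its later values. Only a gain counts. Then run Ellman's assay on desalted protein before and after reduction. If activity and thiols both stay depressed, report apparent DTT resistance, leaving the linkage open because its supporting evidence is indirect.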